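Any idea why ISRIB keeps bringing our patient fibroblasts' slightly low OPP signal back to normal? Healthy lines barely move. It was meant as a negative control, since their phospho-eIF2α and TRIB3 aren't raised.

Your patient cells may well have a mild, chronic integrated stress response. ISRIB activates eIF2B and works best at low phospho-eIF2α levels, where blots and TRIB3 can miss a difference. Alternatively, eIF2B activity itself may be reduced, so normal phosphorylation restrains translation more.

First confirm the patient-specific rescue across three experiments, matching passage, density and feeding. Then try 2BAct, another eIF2B activator, to check that it is on target. If the cells tolerate transduction, measure ATF4 translation by flow with a uORF reporter normalised to constitutive GFP. Look for an increase, beyond any effect of falling GFP, that ISRIB and ideally gene correction reverse.

Next, inhibit GCN2 and PERK separately, titrating because these inhibitors can paradoxically activate GCN2. Rescue implicates that kinase. If neither helps, consider HRI or PKR, and check eIF2B subunit levels and variants.

Use vehicle as your negative control and cycloheximide to define OPP background.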